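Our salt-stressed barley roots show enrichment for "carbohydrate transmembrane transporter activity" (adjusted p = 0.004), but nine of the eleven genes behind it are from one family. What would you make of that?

I'd read it as one gene family responding to salt, which is narrower than a general shift in carbohydrate transport. The test treats genes as independent, but paralogues often share regulation and inherit the same annotation, so 0.004 probably overstates the evidence.

I'd check these in order:

1. Look at chromosome positions. A tandem cluster may be one regulatory event, whereas dispersed, divergent genes changing in the same direction are more convincing.
2. If the sequences are very similar, recount using uniquely mapped reads. One strongly induced gene can make its relatives look induced too.
3. Check where the GO label came from. Most barley annotations are electronic, so compare the proteins with characterised rice or Arabidopsis relatives before assuming the substrate.
4. Rerun the enrichment with each tandem cluster or set of near-identical paralogues counted once, in both the list and a background of root-expressed genes. If the term survives, the broader claim is stronger.

If the term disappears but the individual changes hold, you still have a result, and a plausible one, since sugars contribute to osmotic adjustment. Report it as "eleven putative carbohydrate transporters, nine from one family" and show their fold changes beside a family tree. If it's central to the paper, follow up with paralogue-specific qPCR on two or three members and measure root soluble sugars.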